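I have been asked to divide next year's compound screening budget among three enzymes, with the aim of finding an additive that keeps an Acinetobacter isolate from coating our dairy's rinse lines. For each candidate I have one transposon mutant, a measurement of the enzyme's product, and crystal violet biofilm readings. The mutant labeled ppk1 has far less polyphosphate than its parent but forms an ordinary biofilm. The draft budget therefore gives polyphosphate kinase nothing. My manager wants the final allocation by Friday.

Before I sign off on that zero, I need to know what this mutant has ruled out. It shows that one gene supplies much of the polyphosphate. An inhibitor could also hit a related enzyme that makes very little of the total and still controls biofilm. Acinetobacter baumannii is built that way: PPK1B loss drains the pool without harming biofilm, while PPK1A loss weakens biofilm with little change in the pool. I could be defunding a good screen.

This is the work the allocation depends on.

1. I will search our isolate's genome by protein similarity, since annotations can miss paralogs. I will also list PPK2 enzymes and locate our insertion. If only one enzyme makes polyphosphate, the draft can stand.
2. I will get a mutant of every copy and measure polyphosphate and biofilm separately. This matters most, and I must keep mutants with normal polyphosphate. If no single mutant loses biofilm, I will combine mutations.
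3. I will match phase variant and passage history, and compare fresh with passaged cultures.
4. I will verify an inhibitor, perhaps gallein, against each purified isoform, choose a dose from dose-response and growth curves, and give every strain either inhibitor or vehicle.
5. I will fit biofilm = genotype + treatment + genotype × treatment by two-way ANOVA, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further when treated, while remaining above the assay's floor. A mutant that still responds points to another target.
6. I will confirm by complementation and record the conclusion for each isoform and endpoint.

Findings differ between labs, and duplicate PPK1s seem rare, so I have to establish this in our isolate. On Friday I will mark this share of the budget as pending. If a copy proves relevant, that is the protein we screen against.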